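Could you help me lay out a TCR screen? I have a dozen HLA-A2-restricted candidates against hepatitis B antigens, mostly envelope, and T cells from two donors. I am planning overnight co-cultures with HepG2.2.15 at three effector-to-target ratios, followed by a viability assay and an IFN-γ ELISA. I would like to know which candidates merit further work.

Spend some of those wells on additional targets. Used alone, HepG2.2.15 can hide a useful receptor: some TCRs against envelope S172 miss it, and one or more of them recognize other cells, including infected HLA-A2 HepaRG.

I would first try adding a high-antigen HepG2 line and unrelated HLA-A2 HeLa transfected with the relevant gene, so that both abundance and background vary. Pair each with antigen-free cells. Carry forward every candidate that specifically recognizes any target, then take your best ones into infected cells.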